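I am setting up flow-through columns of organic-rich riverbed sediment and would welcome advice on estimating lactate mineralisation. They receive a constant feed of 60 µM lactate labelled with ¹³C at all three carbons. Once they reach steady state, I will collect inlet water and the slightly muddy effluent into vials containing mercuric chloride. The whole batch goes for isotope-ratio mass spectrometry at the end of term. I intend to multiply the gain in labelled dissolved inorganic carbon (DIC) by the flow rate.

That calculation credits the column with any CO₂ made inside the collection vials. Your effluent carries cells and possibly unused lactate, and mercury does not always stop them reacting. Binding by sulfide or organic matter may contribute, although the cause is unsettled.

At every collection, put unpoisoned portions of both inlet and outlet water straight into a −20 °C freezer. Assay these for labelled lactate, S. For the matching vials, calculate E = [DIC] × (¹³C atom fraction − natural atom fraction). At steady state, carbon balance requires:

E(outlet) − E(inlet) ≤ 3 × [S(inlet) − S(outlet)].

Inlet E should be close to zero. Drop collections that break the inequality beyond propagated measurement error, and list them in your report. Multiply the remaining gains by flow, then divide by lactate's labelled fraction.

Expect some shortfall from growth and fermentation, which also means passing cannot rule out slight inflation. Before the main run, therefore, add labelled lactate to poisoned effluent, reading some vials at once and others after your longest delay. Any real increase calls for better preservation or earlier analysis.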